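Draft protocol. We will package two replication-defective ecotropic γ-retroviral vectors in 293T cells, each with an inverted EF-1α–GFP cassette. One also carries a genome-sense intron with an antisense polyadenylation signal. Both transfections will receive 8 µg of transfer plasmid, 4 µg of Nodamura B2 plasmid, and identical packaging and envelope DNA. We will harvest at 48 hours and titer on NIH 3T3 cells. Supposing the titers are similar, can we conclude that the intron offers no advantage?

Comments. The mixes are identical, but one arm contains two answers to a single problem. When one measure removes a problem at its source, another that merely softens the consequences loses its benefit and keeps any costs. A shared ingredient can therefore push two arms in opposite directions.

Here the problem is double-stranded RNA from opposing transcripts. B2 suppresses the response to it, partly rescuing the plain vector. The intron stops the antisense transcript early, leaving little to rescue, and in this type of vector adding B2 then lowers titer. It may bind the genome and hinder packaging, although that is unproven. With one arm raised and the other depressed, a tie could make you discard the better design.

The intron vector should be judged without B2, so revise the protocol as follows.

1. Keep B2 for the plain vector, and replace it with 4 µg of empty plasmid for the intron vector.
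2. Make at least three preparations of each, and titer at under 20% positive cells.
3. Look for roughly one to a few million transducing units per mL from the intron vector. If it stays well below that, check for competing splice sites flanking the packaging signal.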